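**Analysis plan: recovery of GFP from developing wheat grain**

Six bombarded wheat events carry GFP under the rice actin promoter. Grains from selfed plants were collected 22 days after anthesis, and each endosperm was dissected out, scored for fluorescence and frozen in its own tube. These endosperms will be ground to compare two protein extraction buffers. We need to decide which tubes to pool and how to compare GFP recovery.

Endosperm and embryo normally inherit the same inserts but do not always both express them. This matters when endosperm from bombarded wheat is used to predict fluorescent seedlings. The prediction runs roughly a tenth too high on average and fails entirely for some events. Neither a constitutive promoter nor 3:1 segregation removes the need to compare the tissues in each event for that purpose.

Here, the endosperms that were scored are themselves the material to be extracted. No conclusion passes from one tissue to another, so we will select directly on the existing scores, without a germination test.

Positive endosperms will be combined into at least three independent pools per event. Each pool will be ground and divided into two equal masses, one for each buffer. Dark endosperms will be processed alongside them to estimate background. We will calculate background-corrected GFP signal per milligram of tissue, using standards prepared in the matching buffer. The result will be the paired difference between buffers, reported by event with a confidence interval.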